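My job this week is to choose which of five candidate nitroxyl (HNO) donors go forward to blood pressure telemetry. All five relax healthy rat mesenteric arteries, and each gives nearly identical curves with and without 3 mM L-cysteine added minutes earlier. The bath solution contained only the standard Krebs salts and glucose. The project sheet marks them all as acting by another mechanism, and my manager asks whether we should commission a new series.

I cannot drop anything on this evidence. In Krebs lacking a chelator, even freshly added millimolar cysteine can leave a genuine HNO donor uninhibited, so the screen is inconclusive. EDTA restores the inhibition. I will rerun the candidates beside Angeli's salt with 26 µM EDTA throughout, with and without five minutes of 3 mM cysteine. Provided Angeli's salt is inhibited, I will favour candidates whose curves move right or plateau lower. Either change supports HNO involvement, though neither proves it. The telemetry choice and the synthesis order should wait for that.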